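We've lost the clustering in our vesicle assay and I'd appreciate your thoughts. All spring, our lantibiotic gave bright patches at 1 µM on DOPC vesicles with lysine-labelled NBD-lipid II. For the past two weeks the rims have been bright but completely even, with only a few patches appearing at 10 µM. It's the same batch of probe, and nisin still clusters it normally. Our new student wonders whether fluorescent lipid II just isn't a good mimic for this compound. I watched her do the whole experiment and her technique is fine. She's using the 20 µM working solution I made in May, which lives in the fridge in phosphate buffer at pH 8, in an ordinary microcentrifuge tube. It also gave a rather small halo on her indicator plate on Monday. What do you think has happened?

Your May working solution has most likely lost its activity. The small halo points the same way without involving any fluorescent lipid, and needing 10 µM for a few patches suggests that a tenth or less remains active. Your student's question is reasonable, but this probe worked with your compound all spring, and nisin shows the assay is sound.

Many lantibiotics keep poorly at pH 8, where dehydro residues react and thioethers can oxidise. Adsorption to the tube may have added to the loss.

1. Make a fresh solution from powder or an untouched frozen stock.
2. Compare old and fresh at 0.3, 1 and 10 µM on the same vesicles, with nisin alongside, and spot equal amounts on an indicator plate. Patches at 1 µM and a bigger halo from the fresh solution settle it.
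3. If the fresh one is weak too, check the parent material by LC-MS and repurify or replace it. Gains of 16 Da suggest oxidation, and 18 Da hydration or hydrolysis.

From now on, keep concentrated single-use aliquots at −80 °C in low-binding tubes, in 0.05% acetic acid or DMSO according to solubility, and dilute on the day. Recheck any recent potency figures from the May tube, since the decline was probably gradual, and do tell her it wasn't her hands.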